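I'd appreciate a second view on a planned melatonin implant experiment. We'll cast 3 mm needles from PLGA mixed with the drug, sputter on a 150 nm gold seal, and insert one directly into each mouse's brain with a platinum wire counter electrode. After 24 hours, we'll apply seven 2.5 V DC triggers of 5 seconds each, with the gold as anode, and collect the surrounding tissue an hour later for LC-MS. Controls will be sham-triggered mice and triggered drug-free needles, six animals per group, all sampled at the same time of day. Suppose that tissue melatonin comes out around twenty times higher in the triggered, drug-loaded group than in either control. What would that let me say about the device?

A melatonin molecule in this needle spends its first 24 hours in PLGA, behind gold bathed in salty fluid. Nearby neurons might conceivably corrode that seal, but their extracellular signals are about a millivolt or less, whereas dissolving gold in chloride takes roughly a volt. Pinholes or insertion scratches are likelier exits, and any such leakage would occur equally in sham-triggered mice carrying loaded needles.

During the 35 seconds of triggering, anodic gold can dissolve as chloride complexes and expose the polymer. Some melatonin at the surface may be oxidised, but most remains buried until the current stops. Over the next hour it diffuses into tissue and is partly cleared by blood. Both losses would shrink the difference. Any endogenous melatonin raised by current or injury is covered by the triggered drug-free group.

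At collection, a molecule still inside a PLGA fragment could be extracted and counted as released. This would mislead only if triggered needles shed substantially more debris into the sample. PLGA degrades little in a day, so that is unlikely to explain the result if needles are withdrawn and checked for intactness before homogenisation.

Provided the shams carry loaded needles, a twentyfold rise would support electrically triggered release of the implant's melatonin into surrounding brain after a day in place. Sham levels close to drug-free levels would also indicate little ongoing leakage at sampling. The result would not establish the fraction released, the duration of delivery, repeatable dosing or tissue safety.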